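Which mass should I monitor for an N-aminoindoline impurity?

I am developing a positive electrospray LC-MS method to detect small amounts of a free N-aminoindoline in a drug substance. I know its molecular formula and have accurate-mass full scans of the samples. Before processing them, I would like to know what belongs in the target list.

List both [M+H]⁺ and [M+H−2H]⁺, which lies 2.01565 Da lower, and extract them separately. These amines oxidise so readily that the lighter ion can dominate, leaving a conventional search falsely negative. For indapamide impurity C, start with 147.0917 and treat 149.1073 as weak support. Evidence for other members of the class is lacking, so let fresh standard spiked into your matrix decide. Always confirm identity by retention time, preferably against both the amine and its aminoindole degradant. The protonated degradant shares the lighter ion's formula, so mass alone cannot distinguish them.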